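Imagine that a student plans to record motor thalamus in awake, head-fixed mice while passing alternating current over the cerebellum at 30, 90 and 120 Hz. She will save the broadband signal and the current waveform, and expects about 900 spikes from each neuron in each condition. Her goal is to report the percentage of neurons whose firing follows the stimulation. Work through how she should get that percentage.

Question 1. How do these data arise, and what shapes can they take?

Each spike falls somewhere in the current's cycle, giving it a phase θ. A locked neuron may favor one phase, but it can also favor two opposite ones, as thalamic cells often do during 80–125 Hz cerebellar stimulation in anesthetized rats. Nobody has established whether awake mice do likewise, so she should allow for both shapes.

Question 2. Why might the usual score miss a neuron?

The ordinary phase-locking value, PLV1 = |mean(exp(iθ))|, averages directions. Equal clusters at 70° and 250° cancel, however narrow they are. Doubling sends both to 140°, so PLV2 = |mean(exp(2iθ))| detects them.

Question 3. Which neurons should she count?

She should plot histograms and calculate both scores at all three frequencies. With N spikes, a workable threshold for the larger score is 4.2/√N, or 0.14 for 900 spikes. If PLV2 passes and is larger, she inspects spike shapes and residual artifact across phases, repairing and rescoring any contaminated recording. She then reports the percentage passing at each frequency.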